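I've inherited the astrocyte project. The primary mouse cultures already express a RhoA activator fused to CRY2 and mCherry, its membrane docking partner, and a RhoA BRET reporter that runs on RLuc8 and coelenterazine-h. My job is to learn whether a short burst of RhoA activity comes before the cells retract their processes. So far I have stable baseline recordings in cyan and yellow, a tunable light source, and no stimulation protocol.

What would convince me of a burst? I'd expect the ratio to jump and then settle within a couple of minutes. Unfortunately, light near 440 nm can draw that same curve by temporarily suppressing the luciferase's cyan emission. If I tune to CRY2's peak at about 450 nm, I could manufacture the very result I'm looking for.

The wavelength is therefore my main decision. I'll set a narrow band at 490 nm and give one 100 ms pulse, which should still activate CRY2. I'll find cells by mCherry so that focusing doesn't trigger them. Starting at roughly 55 µW/cm², I'll settle on the weakest pulse that consistently shifts the red signal to the membrane.

I also want to see each channel plotted separately, though a cyan dip won't settle anything, because real energy transfer lowers cyan too. For that I need astrocytes with the reporter and substrate but no CRY2, given the identical pulse. The support for these settings is limited to HeLa cells, so I'll believe a burst only if that control stays flat.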